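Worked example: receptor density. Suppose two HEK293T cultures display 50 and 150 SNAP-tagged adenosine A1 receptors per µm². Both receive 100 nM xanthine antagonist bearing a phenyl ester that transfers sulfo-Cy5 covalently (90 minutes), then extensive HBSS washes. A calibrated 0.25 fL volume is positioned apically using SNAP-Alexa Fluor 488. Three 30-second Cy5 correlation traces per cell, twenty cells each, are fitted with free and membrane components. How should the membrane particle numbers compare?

Let's first turn the volume into a patch of membrane. If our 0.25 fL focus is about five times as long as it is wide, its lateral radius is roughly 0.21 µm, giving an effective area near 0.14 µm². At 50 and 150 receptors per µm², we have about 7 and 20 receptors in view. Both are comfortable numbers for correlation spectroscopy.

Now, is every slow Cy5 particle a receptor? Probe lodged in the membrane, or dye transferred to other proteins, would add to both counts. To pull our ratio from three down to two, we'd need about 50 equally bright background particles per µm², as many as all the receptors in the lower culture. That looks unlikely. Sulfo-Cy5 is charged and hydrophilic, and extensive washing removes unreacted probe. The phenyl ester also relies on xanthine binding to hold it beside a receptor nucleophile, so reaction with bystanders at 100 nM should be much slower. Any remaining dye in solution goes into our fast component. A sample blocked with excess unlabelled A1 antagonist would measure the residual background.

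What about incomplete labelling? With probe in excess and the same 90-minute incubation, each receptor has about the same chance of being labelled in either culture. If we labelled 70%, we'd count about 5 and 14, preserving the ratio. We'd need the denser culture to deplete the probe appreciably to change that, and at ordinary culture volumes there are far too few receptors.

So we expect the membrane particle number to be about three times higher in the denser culture, roughly 20 versus 7 if receptors are fully labelled and diffuse independently, and proportionally fewer with partial labelling. Its membrane correlation amplitude should be about a third as large, provided little free dye remains.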